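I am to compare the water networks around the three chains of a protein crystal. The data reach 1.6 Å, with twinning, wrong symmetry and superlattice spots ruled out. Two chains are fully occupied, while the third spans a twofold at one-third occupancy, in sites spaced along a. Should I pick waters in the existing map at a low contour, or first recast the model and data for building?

Picking waters means deciding who owns each small peak, and around the third chain I would be doing that in a blend of mutually exclusive states. A blend keeps the features of every state but loses the record of which go together. Greater sensitivity cannot restore it.

A supposed water could therefore be an atom of the symmetry mate, and a real one could be buried under that mate. I might report a distinctive network that is merely superposition.

I'll recast first, into a temporary cell three times as long in a. One orientation, its opposite and an empty site can then follow each other without clashes, provided that the space-group operators generate that lattice. The third chain goes in once and the others get two translated duplicates each, all at occupancy 1.

The data become (3h, k, l). I must keep the old free-R flags and also flag every unmeasured reflection, since that makes REFMAC5 insert calculated terms and disentangle the map. The difference map will still repeat with the old cell, so contacts must decide where each new water belongs.

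Every round, I'll remake the duplicates from one edited copy and apply NCS restraints. For comparison and deposition, I'll fold everything back, give the third chain and its waters occupancy 0.33, and refine once against the original data.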